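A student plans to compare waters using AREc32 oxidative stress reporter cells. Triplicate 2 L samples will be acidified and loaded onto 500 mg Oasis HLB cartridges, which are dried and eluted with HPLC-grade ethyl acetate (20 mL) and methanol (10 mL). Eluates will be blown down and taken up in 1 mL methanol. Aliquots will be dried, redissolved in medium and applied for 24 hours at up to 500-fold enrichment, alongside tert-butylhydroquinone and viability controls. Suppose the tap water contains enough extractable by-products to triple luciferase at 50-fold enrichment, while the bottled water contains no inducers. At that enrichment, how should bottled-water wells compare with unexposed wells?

Your bottled-water wells differ from the unexposed wells in having received whatever the acid, cartridge and 30 mL of solvent leave behind. That background is shared between the two waters, but it doesn't cancel against plain medium, so its size matters.

At 50-fold enrichment, each millilitre of medium represents 50 mL of water and the residue from about 0.75 mL of solvent. HPLC-grade solvents typically leave a few milligrams per litre or less, giving a rough ceiling of a few micrograms per millilitre. Tert-butylhydroquinone starts inducing at a few tenths of a microgram per millilitre. To rival the tap water, the residue would therefore need to be near its ceiling, with a sizeable share as potent as your positive control. That is unlikely for mostly unreactive residue. The solvents themselves and volatile impurities such as acetaldehyde are largely removed on drying. Background is more plausible at 500-fold, where the dose is ten times higher.

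At 50-fold, expect the bottled-water wells to look essentially like unexposed wells, with an induction ratio near 1 and normal viability, against 3 for tap water. An ultrapure-water procedural blank would confirm this and help interpret any rise at the highest doses.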